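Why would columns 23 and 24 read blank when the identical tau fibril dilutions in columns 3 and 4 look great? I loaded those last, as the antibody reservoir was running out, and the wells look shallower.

Those wells almost certainly got little or no antibody. As a reservoir runs low, the tips draw air, which would explain both the shallow wells and the missing signal. Columns 3 and 4 show that the fibrils and reagents work.

To confirm it, measure the volume in a spare affected well with a pipette and compare it with column 3. If this is a TR-FRET assay, the raw donor counts are an even quicker check. Counts far below those in columns 3 and 4 mean the donor antibody never arrived. Normal counts point to missing acceptor, if you added it separately, or missing sample. Evaporation can also leave edge wells shallow, but it rarely wipes out the signal, and you would expect to see it in the outer rows too.

If it is a no-wash assay and the plate is still fresh, you can try a rescue. Add the missing volume of antibody mix, seal, spin briefly and incubate for the usual time before rereading. Treat the result as a check on the cause, since the final concentrations and timing won't quite match. If the plate has already been washed and developed, repeat those dilutions with fresh standards and blanks. Either way, exclude the original readings rather than recording them as zeros. The rest of the plate should be usable, but look closely at columns 21 and 22, which may have been partly shorted.

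Next time, make 10 to 15% more antibody mix than you need, plus the reservoir's dead volume, which can be a millilitre or more in a standard trough. A low-volume V-bottom reservoir or a strip of PCR tubes wastes much less if antibody is scarce. Check that the liquid is level across the tips on every draw, and put a positive control in the last column you load. If those columns still read blank with full wells, check the reader's plate definition and selected read area.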